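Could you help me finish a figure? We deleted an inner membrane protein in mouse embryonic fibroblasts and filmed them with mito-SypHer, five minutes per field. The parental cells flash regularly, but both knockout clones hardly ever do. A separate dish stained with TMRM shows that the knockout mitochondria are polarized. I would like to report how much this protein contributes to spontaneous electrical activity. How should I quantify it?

Your clones may be depolarizing as often as ever. A flash is the matrix pH response to a brief voltage drop, and a knockout can lose the response alone. A separate stained dish cannot pair the two.

Load SypHer cells with 20 nM TMRM and image both probes together at 37°C, exciting at 488 and 561 nm at least once per second. Find abrupt, reversible losses exceeding baseline noise in TMRM alone, counting each synchronous region once. Then check SypHer there for stable focus and a rise above noise starting within about one frame.

For each cell, report depolarizations per minute and coupling, the fraction of depolarizations with a flash. Gather 60–200 events per line over at least three experiments. Fewer drops implicate initiation, while lower coupling implicates the pH response without identifying its mechanism.

Confirm cell health and adequate signal from both probes in every line, then repeat after re-expressing the protein. Findings differ between labs, so first check that your untreated parental cells reach about 90% coupling.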